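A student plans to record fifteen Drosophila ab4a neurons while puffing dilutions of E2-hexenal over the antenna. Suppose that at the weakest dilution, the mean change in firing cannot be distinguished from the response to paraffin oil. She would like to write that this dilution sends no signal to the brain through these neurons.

**Does the average establish her claim?** No. Its confidence interval gives an upper bound on the response.

**What could reveal a smaller response?** Calcium imaging of the glomerulus where dozens of ab4a axons end can detect responses that averaged recordings miss, probably by pooling axons. The evidence is thin, so she should use one genotype for both methods.

**Should she abandon electrodes?** No. Terminal calcium does not always follow firing, so testing treatments for sensitivity changes still requires spike dose-response curves. She should write "not detected" and add terminal imaging or postsynaptic recordings.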